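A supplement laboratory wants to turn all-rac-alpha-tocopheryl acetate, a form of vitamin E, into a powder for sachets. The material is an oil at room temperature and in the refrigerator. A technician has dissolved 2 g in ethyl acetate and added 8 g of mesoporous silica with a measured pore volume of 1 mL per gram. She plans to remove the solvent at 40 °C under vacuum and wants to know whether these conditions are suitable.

The choice follows from what happens as solvent leaves. With a dissolved mass m in a volume V, the concentration is m/V. If the crystals have solubility S at the liquid's temperature, saturation arrives at V = m/S. Cooling usually lowers S, so saturation comes earlier, possibly before adsorption. This is the likely reason that a crystalline drug such as fenofibrate releases faster when loaded at the solvent's atmospheric boiling point, with vacuum reserved for drying.

That argument requires a solute that can crystallize at the working temperature. This one is liquid even when refrigerated, and 40 °C is far above its melting point. There is no crystallization for extra heat to prevent.

What remains is capacity. The oil occupies roughly 2 mL and the pores offer 8 mL, which is ample. The technician should evaporate at 40 °C under vacuum as planned, lowering the pressure gradually to avoid bumping. She should then finish drying and check residual solvent, content uniformity and release in the normal way.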